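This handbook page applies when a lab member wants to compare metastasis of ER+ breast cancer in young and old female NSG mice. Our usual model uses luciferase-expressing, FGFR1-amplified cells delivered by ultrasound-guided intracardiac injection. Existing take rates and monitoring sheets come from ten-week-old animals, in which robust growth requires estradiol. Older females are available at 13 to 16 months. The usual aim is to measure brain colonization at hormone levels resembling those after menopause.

1. Prepare for systemic disease in most or all old mice. Aged hosts can support metastases in the body as well as the brain without estradiol, even after ovariectomy. Our young-mouse records can therefore badly underestimate burden. Agree on humane endpoints for extracranial disease with the veterinarian, recognizing that these may end a brain experiment early.

2. Include four groups. Use young ovariectomized mice with and without estradiol, plus unsupplemented old mice with and without ovaries. This separates age from estrogen status.

3. Pilot every new line in old hosts. Present expectations rest mainly on small cohorts with one amplified line, and a poorly brain-metastatic line may still produce no brain lesions. Test any drug's tolerability now, because toxicity can shorten aged studies.

4. Calculate enrollment as N = k/(s × p). Here k is the number of affected survivors wanted, s is survival, and p is incidence among survivors of matching age. Expect to lose roughly a third to old age, and sometimes half. With provisional values of s = 0.65 and p = 0.8, an expected ten affected survivors requires 20 mice, or 25 for 90% binomial assurance. Update both rates from the pilot.

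5. Record head and body signals separately for several months. Brain disease advances more slowly than in supplemented young mice. Count a signal as growth only if it rises over time above a tumor-free animal's background.

6. Verify locations in tissue. Count parenchymal lesions blind in spaced brain sections and examine organs ex vivo, because total light output does not identify the affected sites.

7. Repeat mechanistic tests in each host. A dependency such as FGFR1 can look confined to the brain in supplemented young mice yet affect body disease in old ones.

8. Report the outcome as growth without supplementation. Non-ovarian estrogen remains after surgery, so complete estrogen independence is unproven.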